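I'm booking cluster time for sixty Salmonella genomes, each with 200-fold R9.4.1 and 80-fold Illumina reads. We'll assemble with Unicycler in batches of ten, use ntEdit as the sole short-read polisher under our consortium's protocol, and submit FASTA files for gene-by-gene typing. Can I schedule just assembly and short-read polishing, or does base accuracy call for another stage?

Your reads do raise the question of a rough intermediate correction. Such a stage can pay by removing otherwise permanent errors, but only if whatever follows can clear up the new ones it makes.

Medaka ahead of NextPolish meets that condition. Errors rise to thousands and then settle at about six instead of dozens, probably because long reads fix sites that short reads cannot.

You will be finishing with ntEdit, however, which doesn't adequately undo medaka's damage. Adding medaka would leave thousands of extra errors in your submissions. Your two stages are the right ones for this protocol, so book each batch for Unicycler followed directly by ntEdit.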